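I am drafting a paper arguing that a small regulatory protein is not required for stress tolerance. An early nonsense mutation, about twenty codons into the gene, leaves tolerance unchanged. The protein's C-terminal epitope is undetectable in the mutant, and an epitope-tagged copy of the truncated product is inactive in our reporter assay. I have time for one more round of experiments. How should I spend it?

Spend it comparing your allele with one that makes no peptide. Twenty residues can apparently carry a protein's full activity, and a nine-residue epitope lengthens them by nearly half, which may spoil binding or folding. Your inactive fusion therefore cannot speak for the mutant, and your blot cannot see anything that ends before the epitope.

1. Identify all possible products, including those from downstream in-frame starts.
2. Eliminate them all, ideally with a codon-2 stop and changes to any internal starts, so the RNA stays almost identical.
3. Run the reporter on this null, wild type, your exact untagged allele and an empty control together.
4. Normalize the signals and compute (null − mutant)/(null − wild type). Around zero supports lost function, whereas around one or higher indicates retained function.
5. Measure stress tolerance in the null. Normal tolerance supports your argument for those conditions. A defect confined to the null calls for rescue with the untagged fragment.

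The evidence for this trap is narrow, and your allele may well be null. Until you know, describe the requirement as unresolved.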